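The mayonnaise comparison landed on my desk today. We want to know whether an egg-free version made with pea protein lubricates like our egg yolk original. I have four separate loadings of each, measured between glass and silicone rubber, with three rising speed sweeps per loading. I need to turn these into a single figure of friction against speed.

Both are emulsions, and rubbing could release oil that coats the contact. If one breaks more easily, a grand average would flatter its lubrication. I'll therefore draw each product's curve from sweep one alone, averaged over the four fresh loadings, with standard deviations.

The second and third sweeps get separate means. Each loading's peak friction loss, (first − third)/first, will indicate how well it withstands shear. I'm borrowing this reasoning from limited work on cheese spreads, so I'll look for enlarged droplets in rubbed mayonnaise under the microscope.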